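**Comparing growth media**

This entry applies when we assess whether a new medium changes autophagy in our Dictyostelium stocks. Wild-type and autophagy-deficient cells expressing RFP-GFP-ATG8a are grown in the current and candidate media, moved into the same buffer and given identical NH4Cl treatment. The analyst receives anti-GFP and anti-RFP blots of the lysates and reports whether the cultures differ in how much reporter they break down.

1. Examine 20–100 kDa. Cleavage can leave the fluorophores attached to each other at about 54 kDa, so measuring only free GFP could make all media score zero.
2. Require that band to bind both antibodies and diminish in deficient cells, because products may vary with conditions.
3. Report product / (product + 70 kDa reporter) from background-subtracted anti-GFP signals, using the verified band as product. This allows for differing reporter amounts.
4. Include 27 kDa GFP as product only when present and autophagy-dependent, since a working assay can lack it.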